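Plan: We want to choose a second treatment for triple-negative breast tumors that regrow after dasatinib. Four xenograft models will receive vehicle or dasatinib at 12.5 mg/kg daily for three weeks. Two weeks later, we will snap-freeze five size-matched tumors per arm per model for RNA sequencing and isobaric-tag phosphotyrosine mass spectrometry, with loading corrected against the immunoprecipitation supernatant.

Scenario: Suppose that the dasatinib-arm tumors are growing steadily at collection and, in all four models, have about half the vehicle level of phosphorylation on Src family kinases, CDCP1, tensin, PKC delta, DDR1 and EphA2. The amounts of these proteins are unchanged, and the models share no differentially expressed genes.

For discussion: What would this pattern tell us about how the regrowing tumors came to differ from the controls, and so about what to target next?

Src family kinases, DDR1 and EphA2 all bind dasatinib directly, while CDCP1, tensin and PKC delta lie downstream of Src. We would therefore be looking at something very like a tumor still on the drug, two weeks after our last dose.

Ordinary carryover is a poor explanation. With a plasma half-life of a few hours, fourteen days allows around a hundred halvings. Tissue retention is harder to dismiss, because dasatinib acts at nanomolar concentrations. If a tumor began a hundredfold above the effective level, a local half-life of two days would leave about enough. That would be surprisingly slow for a reversible inhibitor in growing tissue, but the match to its targets keeps retention or a dosing error open.

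Unequal loading should be removed by our supernatant correction, and unchanged protein amounts argue against it too. Size matching limits differences due to tumor bulk. For stroma to halve the signals by dilution, it would have to replace about half the tissue, which we should see in both RNA and protein.

The tempting reading is that we selected cells that no longer need Src. However, phosphates turn over in minutes, so something must be actively holding these levels down. Selection or a lasting change in adhesion or phosphatase activity could do that, but it would have to give the same twofold drop in four models without a shared transcriptional trace. That is possible, especially with only five tumors per arm to detect expression changes, but we would not have demonstrated it. Nor would we have shown resistance, since sensitive tumors also regrow when treatment stops, and half the usual phosphorylation may be ample for growth.

We could be fairly sure that dasatinib's target network remains partly suppressed, while being quite unsure whether the cells themselves have changed. Nothing in this pattern identifies a pathway that has taken over, so we would not choose a second target from it. We would first measure dasatinib in the frozen tumors, then passage regrown tumors into untreated mice and rechallenge them. Only if the drug is absent and the low phosphorylation survives passage, along with reduced sensitivity, would we treat this as an acquired state worth screening for new targets.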